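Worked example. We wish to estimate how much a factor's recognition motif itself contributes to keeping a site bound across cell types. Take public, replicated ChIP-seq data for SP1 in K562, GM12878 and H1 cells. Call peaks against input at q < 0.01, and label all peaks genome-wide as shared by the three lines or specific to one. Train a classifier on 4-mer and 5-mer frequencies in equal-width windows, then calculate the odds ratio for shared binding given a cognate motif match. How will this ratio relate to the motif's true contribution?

Consider what an SP1 molecule meets in the minutes before fixation. It samples exposed DNA, stays for seconds, leaves and rebinds. A GC box lengthens its stay, but only if it can get there. At a CpG island promoter, it finds nucleosome-depleted DNA and partner proteins in all three lines. At a distal enhancer, the same motif may be exposed in K562 and buried in H1. Formaldehyde records these visits, including indirect contacts at crowded promoters.

The main risk is therefore that promoter context produces both the sharing and the motif match. To matter, promoters must be strongly enriched for both, and for SP1 they are. Its motif, roughly GGGCGG, is common in CpG islands through composition alone, and those islands tend to stay open across cell types. As an illustration, suppose 80% of promoter peaks have a match and 60% are shared, against 20% and 10% of distal peaks. With equal numbers of each, the pooled odds ratio is about four, even with no motif effect within either class. Equal-width windows do not fix this, and the classifier can succeed simply by recognising CpG islands.

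Some promoter openness is itself caused by SP1 binding, so adjustment could remove a real effect. However, many other factors keep these promoters open, making that unlikely to explain the whole association.

Expect your ratio to overstate the motif's contribution, probably substantially. Compare promoter and distal peaks separately, matching on distance to the transcription start site, GC content and CpG density, and train the classifier on those matched sets. A smaller positive association will probably remain, though establishing causation requires editing motifs in place.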